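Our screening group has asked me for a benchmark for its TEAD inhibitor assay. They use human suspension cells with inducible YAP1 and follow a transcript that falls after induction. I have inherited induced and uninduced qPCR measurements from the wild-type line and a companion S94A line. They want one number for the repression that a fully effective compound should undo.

Ordinarily I would divide wild-type by S94A, but that inflates the benchmark if this TEAD-binding mutant raises the transcript. It can do that to T antigen in virus-positive Merkel cell carcinoma. Whether it does here is unknown.

I will rerun with inducible GFP in the same vector, take log2(induced/uninduced) for each line, and subtract the GFP value from the other two. Each difference gets a two-sided test. If wild-type falls while S94A stays level or rises, wild-type against GFP becomes my provisional benchmark, and I will report the mutant separately.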